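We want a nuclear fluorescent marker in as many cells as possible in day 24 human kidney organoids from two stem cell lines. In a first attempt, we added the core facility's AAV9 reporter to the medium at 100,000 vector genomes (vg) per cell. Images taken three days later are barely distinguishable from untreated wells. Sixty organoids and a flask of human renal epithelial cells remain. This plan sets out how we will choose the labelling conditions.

The primary comparison will be between capsids, with AAV6 as the expected choice. In cultured renal epithelium it can label most cells, whereas AAV2 reaches roughly a tenth and AAV9 fewer. Optimising organoid size or incubation time first could waste our material on an unsuitable vector.

We will package one reporter cassette in all three capsids and treat monolayers and intact, suspended organoids at 100,000 vg per cell. Cell numbers will come from a spare well and dissociated siblings.

The primary endpoint is the percentage of live single cells that are positive by flow cytometry at 72 hours, gated on untransduced controls and reported for each line. A capsid that also fails in monolayers has a problem that penetration cannot explain.

Evidence for organoid coverage is limited and rests on imaging, so we will inspect cores in sections stained with LTL for proximal tubules and PODXL for podocytes. After selecting the capsid, we will adopt the lowest dose giving adequate coverage with unchanged viability and injury markers.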